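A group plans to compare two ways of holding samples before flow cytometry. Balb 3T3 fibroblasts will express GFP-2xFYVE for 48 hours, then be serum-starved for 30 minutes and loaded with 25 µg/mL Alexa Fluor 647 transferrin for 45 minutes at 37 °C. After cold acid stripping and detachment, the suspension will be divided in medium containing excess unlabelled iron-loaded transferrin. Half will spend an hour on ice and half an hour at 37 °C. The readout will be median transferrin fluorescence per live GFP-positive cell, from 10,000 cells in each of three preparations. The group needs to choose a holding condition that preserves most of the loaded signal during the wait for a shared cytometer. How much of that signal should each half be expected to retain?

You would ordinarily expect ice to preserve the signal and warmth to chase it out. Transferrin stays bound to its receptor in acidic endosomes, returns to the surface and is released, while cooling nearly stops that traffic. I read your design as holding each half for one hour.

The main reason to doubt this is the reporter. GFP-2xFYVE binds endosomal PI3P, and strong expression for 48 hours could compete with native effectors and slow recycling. That is only a possibility, so would it change your choice even if it were true? You are measuring how much label remains in each cell, regardless of which endosomes hold it. Any exit route requires membrane traffic, and ice nearly halts that traffic with or without the reporter. The competitor cannot reach internal transferrin, and acid stripping has removed the surface label it could displace. Losses during detachment precede the split and affect both halves equally.

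In the warm half, export continues and the excess unlabelled transferrin prevents recapture. An assumed half-time of 15 to 30 minutes gives four to two halvings in an hour, leaving between (1/2)⁴ ≈ 6% and (1/2)² = 25%. The half-time would have to exceed an hour for most of the signal to survive, and even then warmth would offer no advantage.

Hold the samples on ice, and keep them cold right up to acquisition. Expect about 90% or more of the starting signal there, against roughly a quarter or less at 37 °C. I am very confident in the choice, but less sure of the exact warm percentage.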